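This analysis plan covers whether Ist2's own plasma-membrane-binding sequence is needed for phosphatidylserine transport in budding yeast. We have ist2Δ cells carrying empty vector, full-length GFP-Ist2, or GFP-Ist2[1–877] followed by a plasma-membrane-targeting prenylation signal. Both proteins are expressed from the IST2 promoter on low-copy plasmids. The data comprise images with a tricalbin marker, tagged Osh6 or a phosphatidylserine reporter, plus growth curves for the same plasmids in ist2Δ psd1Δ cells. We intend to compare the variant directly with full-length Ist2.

The prenylation signal after residue 877 means that the linker is still attached at both ends. Trouble arises when Ist2's plasma-membrane-binding end is removed with nothing in its place. The protein can then mislocalize and appear to aggregate, making its phenotype hard to distinguish from loss of Ist2. Our variant has a substitute anchor, and our question concerns the identity of that anchor, so the direct comparison is appropriate and will proceed as planned.

1. We will code the image files so that scoring is blind, and treat independent transformants as the replicates. Exposure and background subtraction will be the same across strains.

2. We will measure GFP intensity and the overlap of peripheral patches with the tricalbin. Reports on how Ist2 variants behave are mixed across laboratories, so this routine measurement also confirms targeting in our own cells.

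3. We will quantify Osh6 recruitment as the ratio of cortical to cytosolic fluorescence. Some Osh6 is normally cytosolic, so empty vector will set the baseline.

4. We will calculate the ratio of peripheral to internal phosphatidylserine reporter signal for each cell, then average within each transformant.

5. We will estimate growth rates of the ist2Δ psd1Δ strains without ethanolamine, using supplemented cultures as the control for general fitness.

6. For each readout, we will report rescue as (variant − empty vector) / (full-length − empty vector), with a confidence interval calculated across transformants.

Rescue near one, with a narrow interval, will indicate that another anchor can replace the native sequence under these conditions. Reduced rescue despite normal abundance and localization will suggest that the native sequence contributes something beyond attachment. Because both proteins are tethers, our conclusions will concern the anchor and will not address whether Osh6 can work from the general ER.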